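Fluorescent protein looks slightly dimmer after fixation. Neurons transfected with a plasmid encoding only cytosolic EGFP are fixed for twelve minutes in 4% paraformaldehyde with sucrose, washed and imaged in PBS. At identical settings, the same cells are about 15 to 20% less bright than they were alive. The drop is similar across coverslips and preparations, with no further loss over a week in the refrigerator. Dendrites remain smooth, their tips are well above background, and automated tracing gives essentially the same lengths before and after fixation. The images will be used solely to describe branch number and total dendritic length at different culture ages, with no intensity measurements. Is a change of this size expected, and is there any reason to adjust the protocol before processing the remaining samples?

Yes, a drop of 15 to 20% is expected, and there is no reason to change the protocol. Paraformaldehyde commonly reduces EGFP fluorescence somewhat, and your loss is modest, reproducible and stable in storage. You have also done the check that matters for morphology: the tips remain visible and the same cells give the same traced lengths before and after fixation. The smooth dendrites are further evidence of good preservation.

Process the remaining samples the same way, with a few routine habits:

- Keep the fixative recipe, temperature and twelve minute timing the same at every culture age.
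- Store the coverslips in the dark at 4°C in PBS near pH 7.4, since EGFP dims in acid, and seal the plate against evaporation. Imaging within the week you have already tested is a convenient rule.
- Set the exposure so that the thinnest distal branches are clear, even if the soma saturates. As you are not measuring intensity, you can adjust it for dimmer cells.
- Use the same tracing criteria, including minimum branch length, throughout, and tile the larger arbors in older cultures so that the edge of the field does not cut them short.

Anti-GFP staining is unnecessary with this much signal. Keep your paired live and fixed tracings, since they support a useful sentence of validation in the methods.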